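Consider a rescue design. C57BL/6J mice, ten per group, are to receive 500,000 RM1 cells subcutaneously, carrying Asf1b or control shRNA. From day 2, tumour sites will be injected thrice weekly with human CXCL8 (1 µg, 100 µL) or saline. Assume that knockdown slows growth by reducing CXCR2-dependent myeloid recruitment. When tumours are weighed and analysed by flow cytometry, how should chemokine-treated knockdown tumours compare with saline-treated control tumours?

The chemokine-treated knockdown tumours should approach the saline-treated controls in both weight and myeloid content, although they may remain somewhat smaller. They should be heavier than saline-treated knockdown tumours and contain more CD11b-positive, Ly6G-positive cells.

The reason is that the injection acts downstream of the assumed defect. Knockdown weakens the tumour's recruitment signal, but the host's myeloid cells still carry normal CXCR2. Supplying a ligand at the tumour site should bring those cells back, together with the support they give to growth.

The species difference deserves a moment's thought, because mice have no CXCL8 and the human protein is less potent at their receptors than native ligands such as CXCL1 and CXCL2. It would defeat the rescue if the dose fell below the active range. Here, 1 µg of a roughly 8 kDa protein in 100 µL is about 1.2 µM, whereas mouse neutrophils respond at roughly nanomolar to tens of nanomolar concentrations. That leaves a wide margin for dilution into the surrounding tissue, so human CXCL8 is a workable substitute for driving this pathway.

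Three injections a week supply pulses of chemokine, while control tumours produce their own continuously, so an exact match is not required. Starting on day 2 provides the signal through nearly the whole growth period. The expected result is substantial restoration of granulocytic infiltration, with tumour weight recovering alongside it.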